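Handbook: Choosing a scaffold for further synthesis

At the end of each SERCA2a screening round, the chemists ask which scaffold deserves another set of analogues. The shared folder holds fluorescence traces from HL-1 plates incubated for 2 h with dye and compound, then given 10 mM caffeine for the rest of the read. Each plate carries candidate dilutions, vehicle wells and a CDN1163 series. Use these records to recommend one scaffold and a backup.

While caffeine holds RyR2 open, the peak reflects stored calcium and the decay mainly reflects Na⁺/Ca²⁺ exchange. SERCA activation alone should therefore leave decay nearly unchanged.

1. Rescore wells as 100 × ΔF / mean same-plate vehicle ΔF, where ΔF is peak minus baseline. CDN1163 makes a poor 100% standard because high doses can slow clearance tenfold or more, possibly inflating its peak and making good scaffolds look weak.
2. Time every trace from its peak to baseline + ΔF/2, because analogues may slow clearance too. Do not choose by area, which would steer synthesis toward that side effect.
3. Flag doses that take more than twice as long as vehicle. This cutoff is unvalidated, so adjust it to replicate scatter. Check the size of the slowing in your CDN1163 wells, since the evidence covers few conditions.
4. Compare scaffolds by maximal amplitude and EC₅₀ at unflagged doses, where a taller peak supports greater loading. An EC₅₀ requires a plateau.
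5. Confirm both choices by thapsigargin-sensitive ATPase activity in cardiac microsomes, because fuller stores do not prove SERCA activation.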